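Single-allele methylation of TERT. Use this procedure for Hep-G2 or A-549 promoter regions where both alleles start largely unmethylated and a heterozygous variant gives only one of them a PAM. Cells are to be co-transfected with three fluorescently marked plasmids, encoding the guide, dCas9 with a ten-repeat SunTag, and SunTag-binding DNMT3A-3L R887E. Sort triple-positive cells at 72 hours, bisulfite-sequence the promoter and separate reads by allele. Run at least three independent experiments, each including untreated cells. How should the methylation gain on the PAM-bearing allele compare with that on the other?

Untreated cells do not reveal methylation caused by transfection or free methyltransferase. However, both alleles share a nucleus and start unmethylated, so guide-independent activity would raise them about equally and could not favour the one with the PAM. The other allele therefore serves as an internal control. The R887E substitution also weakens the enzyme's own DNA binding, keeping that background low.

Because dCas9 needs a PAM to bind stably, the SunTag concentrates the enzyme on one allele. Expect a much larger gain on the PAM-bearing allele, roughly tens of percentage points at nearby CpGs outside the dCas9 footprint, with little gain on the other. Report both gains and their difference for each experiment.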